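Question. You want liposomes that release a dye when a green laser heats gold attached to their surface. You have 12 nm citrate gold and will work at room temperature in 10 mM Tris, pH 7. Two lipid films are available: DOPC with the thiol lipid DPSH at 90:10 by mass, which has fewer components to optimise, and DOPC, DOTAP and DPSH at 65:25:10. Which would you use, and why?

Model answer. Both films offer equal amounts of thiol, so the choice turns on whether a charged particle can approach it. Bonding acts over atomic distances, whereas electrical repulsion extends for nanometres in a weak electrolyte. Two surfaces of the same sign can thus stay apart despite ideal chemistry.

The simpler film looks neutral because it is mostly DOPC, but each DPSH has a negatively charged phosphate. Its vesicles sit near −35 mV and repel citrate gold. The laser would then heat particles scattered through the buffer, and poor release might be blamed on laser power or a sturdy membrane.

I would use the second film. Thiols cannot be counted on to capture citrate gold until the repulsion is removed, and cationic DOTAP takes the vesicles to about +38 mV. After confirming the sign in Tris, I would add 100 µL of extruded liposomes at 3 mg/mL to 220 µL of stirring colloid, roughly 1 mM in gold atoms, and stir for two hours. Before any irradiation, I would look for a Z-average increase of 15–45 nm, no free gold peak, and a zeta potential near +15 mV. I would then vary the ratio and keep the highest loading that avoids aggregation.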